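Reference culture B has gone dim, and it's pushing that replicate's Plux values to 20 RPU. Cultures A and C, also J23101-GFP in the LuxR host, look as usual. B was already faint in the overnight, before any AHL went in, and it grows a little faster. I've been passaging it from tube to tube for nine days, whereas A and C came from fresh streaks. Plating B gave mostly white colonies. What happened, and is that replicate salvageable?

B has almost certainly been taken over by a mutant that no longer makes GFP and so grows faster. Nine days of passaging is ample for that. Plasmid loss is also possible if selection was weak, so patch white colonies onto fresh antibiotic plates if you want to distinguish them. Either way, the dim reference is inflating your RPU.

Discard B and its readings. You can salvage the Plux data by normalizing to the mean of A and C, provided they were run alongside it with the same medium and settings. Note the substitution when reporting. If the Plux culture was also passaged for nine days, repeat the whole replicate.

From now on, start each replicate from a fresh colony streaked from the glycerol stock, and check reference overnights for fluorescence before loading the plate.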